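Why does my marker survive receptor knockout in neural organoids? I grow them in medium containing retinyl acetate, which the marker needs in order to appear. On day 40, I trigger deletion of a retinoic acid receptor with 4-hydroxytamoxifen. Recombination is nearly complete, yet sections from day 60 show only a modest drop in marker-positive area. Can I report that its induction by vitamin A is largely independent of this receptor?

You can't conclude that yet. Your organoids had both vitamin A and the receptor for forty days, so induction happened before the knockout did. Expression established that way can remain for weeks, and a later harvest may be equally ambiguous.

Grow a fresh batch without retinoids, remembering that serum and supplements can contain them. While the marker is still low, trigger deletion and verify it. Then add retinyl acetate back to knockouts and identically treated Cre-negative controls. The add-back matters because two dim cultures would tell you nothing about the receptor. Keep parallel wells of both lines retinoid-free and harvest everything together.

For each line, take positive area with add-back minus positive area without it. Divide the knockout value by the control value and subtract the result from one. That is the receptor-dependent share of induction, though maintenance may have different requirements.

You will have to establish the timing yourself. Check that add-back controls reach the level of continuously supplemented organoids. Retinoids also affect differentiation, so make sure the relevant cell type still forms.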